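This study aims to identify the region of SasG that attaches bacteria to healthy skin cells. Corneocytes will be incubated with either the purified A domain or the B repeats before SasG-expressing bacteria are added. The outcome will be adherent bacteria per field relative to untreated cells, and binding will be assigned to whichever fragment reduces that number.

No region will be excluded because it fails to block. FnBPB's own binding domain does not measurably inhibit FnBPB-mediated adherence of a ClfB-deficient S. aureus strain to healthy corneocytes, although the ligand-sharing ClfB domain does. Whether SasG behaves likewise is unknown.

Each donor's cells will separately receive the fragments, a nonbinding control and, if available, another adhesin's domain sharing SasG's ligand, all at 6 µM. With the control inactive, fragments that inhibit without clumps will be accepted. Otherwise, we will record them as inconclusive, use the alternative blocker if it inhibits, and locate the region with SasG deletions.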